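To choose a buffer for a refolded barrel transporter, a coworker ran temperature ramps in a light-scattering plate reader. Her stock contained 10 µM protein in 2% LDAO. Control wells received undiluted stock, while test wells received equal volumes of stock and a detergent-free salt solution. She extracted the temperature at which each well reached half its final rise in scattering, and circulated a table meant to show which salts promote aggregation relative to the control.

The customary reading subtracts the control midpoint from each test midpoint, trusting that dilution is harmless because it preserves the detergent-to-protein ratio. That blames the salts for any effect of halving both concentrations. A concentrated mixture can aggregate later than a dilute one of identical proportions, apparently because its extra detergent more than offsets its extra protein. This can happen with micelles in great excess, and it arises in the sample, whichever instrument watches. A harmless salt could therefore look damaging.

Her next plate needs controls diluted equally with detergent-free stock buffer, so that every compared well holds 5 µM protein in 1% LDAO and follows the same ramp. She should also add two concentration series without test salts: a fivefold range of protein with LDAO held at 1%, and an eightfold range of both in constant proportion. She should verify folding and oligomeric state beforehand, then plot each series separately, because they can run in opposing directions. The behavior has been characterized for only one barrel in LDAO, so those wells must establish its size and direction for her transporter.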